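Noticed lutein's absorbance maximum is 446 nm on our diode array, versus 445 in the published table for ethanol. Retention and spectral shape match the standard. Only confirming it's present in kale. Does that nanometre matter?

No, that nanometre doesn't matter. It is within the typical ±1 nm accuracy of a diode array, and your mobile phase can shift the maximum slightly from its value in ethanol anyway. With retention and spectral shape matching the standard, you can report lutein as present in your kale.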